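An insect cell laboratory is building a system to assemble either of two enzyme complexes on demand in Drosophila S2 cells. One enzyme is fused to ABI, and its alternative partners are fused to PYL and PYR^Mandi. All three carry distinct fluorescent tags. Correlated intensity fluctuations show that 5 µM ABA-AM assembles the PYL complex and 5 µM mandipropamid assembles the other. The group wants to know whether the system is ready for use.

**1. The natural move is to approve it because both complexes form. Why is that premature?**

ABA-AM may assemble both. PYR^Mandi derives from an ABA receptor, and in mammalian cells it binds ABI weakly at 5 µM ABA-AM despite competition from PYL. Mandipropamid has no detectable reverse effect.

**2. Which measurement is missing?**

The group needs each drug's effect on the other receptor. In cells with all three intensities within threefold, divide each pair's cross-correlation amplitude by each autocorrelation amplitude and take the larger ratio. Count weak signals that give a meaningful diffusion fit, and score unfittable noise as zero. Subtract the unlinked fluorophore value and normalize to tandem fusions, using same-day controls.

**3. What should they do if the wrong complex appears?**

They should dilute ABA-AM until that complex is tolerably rare while enough PYL complex remains. About 200 nM is a sensible first try, with leak expected below 10%. That guidance rests on limited mammalian evidence, so they must measure both complexes across doses in S2 cells.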